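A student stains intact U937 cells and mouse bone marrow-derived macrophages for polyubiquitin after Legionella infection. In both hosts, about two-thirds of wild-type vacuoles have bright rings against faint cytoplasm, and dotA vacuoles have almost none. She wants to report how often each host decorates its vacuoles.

1. What would hastily rejecting these counts get wrong?

It would discard sound measurements. Rings are masked when cytosolic staining is bright, but hers is faint and her controls separate clearly.

2. How should she proceed?

She should report intact-cell percentages, using dotA to define the threshold. Her values fit the usual 55–80%.

3. When would she change methods?

She would stain vacuoles isolated from a postnuclear supernatant if bright cytosol hid the wild-type signal. Masking varies between laboratories for U937 and is unconfirmed for Drosophila Kc167, so she should recheck both controls in new experiments.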